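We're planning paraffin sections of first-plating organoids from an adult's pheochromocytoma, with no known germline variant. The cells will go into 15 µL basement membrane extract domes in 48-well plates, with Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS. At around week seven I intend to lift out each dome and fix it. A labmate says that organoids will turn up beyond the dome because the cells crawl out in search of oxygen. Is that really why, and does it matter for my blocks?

Best answer: Oxygen seeking is only a possibility, as nobody knows why they form there. Your labmate is right about the location, though, and lifting out only the domes would leave those organoids out of your blocks.

Expect small ones outside from roughly two weeks, or later with some donors. The cells inside form a web that often contracts into a dense cluster, so your sections might show little except that cluster.

Scan the wells wall to wall at 4×, including the depth of the dome, and record organoids and clusters separately. When feeding, draw gently from a clear spot and look through the spent medium before discarding it. On fixation day, save the medium, rinse the surrounding floor into the same tube, and only then dissolve the dome to recover its contents. Rescan for stragglers.

Keep the cluster, which contains scattered chromaffin cells. Embed both fractions, and describe their phenotype by staining for synaptophysin, chromogranin A and SOX10 alongside the patient's original tissue.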